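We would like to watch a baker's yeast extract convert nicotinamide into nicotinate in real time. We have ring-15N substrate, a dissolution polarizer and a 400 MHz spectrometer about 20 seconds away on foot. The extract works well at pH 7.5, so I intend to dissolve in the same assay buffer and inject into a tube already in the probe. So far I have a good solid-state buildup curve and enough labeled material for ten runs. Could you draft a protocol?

The natural first choice is assay buffer, perhaps made in D2O to extend the lifetime. Either version is likely to arrive with no usable signal. Neutral ring-15N nicotinamide has a low-field T1 of only a few seconds, and neither radical removal nor a carrying magnet cures this.

Instead, let the substrate travel in ordinary water at pH 12–13 and neutralize it only on arrival. Its pKa of 3.35 is misleading, because the lifetime goes on rising well into strong base. No protective additive or transfer magnet is needed there, and heavy water gives poorer T1 and polarization.

1. Prepare the concentrate without base, which would make nicotinate before the yeast does.
2. Dissolve with H2O containing 40 mM Tris, 0.2 g/L EDTA and about 0.15 M NaOH, adjusted to pH 13. Verify pH 12–13 in the collected liquid.
3. Run once without acid or extract. Expect a line near 300 ppm with a T1 around half a minute, after applying 1/T1 = 1/T1obs + ln(cos α)/TR for flip angle α and repetition time TR. More solvent may help if T1 is short.
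4. Spend two runs at lower pH with identical timing. The supporting evidence is limited and laboratories disagree, so confirm the benefit on your equipment.
5. Titrate on the bench to find the acid dose that brings the mixture to pH 7.5.
6. Add that dose at the magnet, mix completely, inject into the extract and acquire immediately. Rehearse this, since a few seconds of shaking in the fringe field can cost around four fifths of the polarization. Expect a T1 of roughly 15 seconds or less afterward.
7. Include a blank without extract, because uneven mixing produces two resonances that could be mistaken for conversion.
8. For any alkaline thermal reference, integrate nicotinamide together with the nicotinate that forms about 1.8 ppm upfield.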